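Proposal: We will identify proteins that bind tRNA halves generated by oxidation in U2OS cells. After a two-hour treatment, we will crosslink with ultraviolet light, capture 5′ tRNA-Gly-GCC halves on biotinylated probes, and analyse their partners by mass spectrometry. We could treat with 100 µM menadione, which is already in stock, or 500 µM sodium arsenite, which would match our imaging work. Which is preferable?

Review: The paragraph treats two compounds as interchangeable ways of applying one stress. But treatments that yield the same product can reach it by different routes, and the product alone won't reveal which was taken. Naming a cause requires that blocking it removes the response.

Here the cause is oxidation, and the block is the antioxidant N-acetylcysteine (NAC). In U2OS cells, NAC can abolish menadione's cleavage while leaving arsenite's intact. With arsenite, you could therefore describe an oxidation pathway using complexes that oxidation never initiated. You would probably have less bait, too. Yield depends on RNases leaving their inhibitor RNH1, and on oxidative inhibition of RTCB, a ligase that probably mends nicked tRNAs. Arsenite supplies only the first event, hydrogen peroxide only the second, and menadione both.

Choose 100 µM menadione for two hours, and don't add arsenite, which brings no further yield. Other laboratories have mixed results, so include a pilot northern blot with vehicle, menadione, 5 mM NAC, and menadione plus NAC. Look for strong halves that disappear with NAC, and for precursor tRNA-Tyr fragments, which signal RTCB inhibition. Because NAC can react with menadione itself, require rescue by a non-thiol antioxidant before scaling up the capture.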